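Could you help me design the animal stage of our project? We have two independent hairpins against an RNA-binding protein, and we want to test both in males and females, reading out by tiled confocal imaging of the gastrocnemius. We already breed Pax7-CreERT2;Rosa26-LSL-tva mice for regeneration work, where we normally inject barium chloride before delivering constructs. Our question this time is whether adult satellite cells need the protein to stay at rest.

Drop the barium chloride, because it would activate the cells whose rest you want to test. RCAS favors dividing cells, but repeated systemic dosing can give scorable labeling without damage.

Within each sex, assign mice to either hairpin or a scrambled control, each expressed from U6 in concentrated RCASBP(A) with CMV-mCherry. Wait three days after tamoxifen, then inject the tail vein daily for three days. Confirm in spare animals that fibers are unlabeled at 72 hours.

Three weeks after dosing, fix the muscles promptly and tile complete cross-sections for mCherry, laminin, and Pax7 or MyoD. Red single cells in controls should exceed 95% Pax7+ and stay below 5% MyoD+. Look for both hairpins to raise the MyoD+ fraction and the per-mouse ratio of red fibers to red single cells.

Labs have had mixed success, so first measure what proportion of Pax7+ cells you label, and set dose and sampling from that. Include TVA-negative recipients for background and EdU during injections to detect bias toward cycling cells. Claim effects only for labeled cells.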